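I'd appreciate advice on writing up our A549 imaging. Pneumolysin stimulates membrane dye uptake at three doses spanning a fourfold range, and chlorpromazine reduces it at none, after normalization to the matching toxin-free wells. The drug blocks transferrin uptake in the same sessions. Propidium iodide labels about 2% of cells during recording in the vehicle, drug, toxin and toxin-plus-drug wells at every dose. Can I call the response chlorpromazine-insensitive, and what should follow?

Dye signals can reflect membrane injury as well as endocytosis, so a real block can be hidden when an inhibitor and toxin together damage cells more than either does alone. Your combination wells show the same low permeabilization as vehicle during uptake at every dose, so that explanation does not apply.

Go ahead and report the uptake as chlorpromazine-insensitive over this range. You have no need to lower the toxin further. Next, try unrelated perturbations such as dynasore and potassium depletion with the same controls. If those also fail, clathrin independence becomes credible for this cargo.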